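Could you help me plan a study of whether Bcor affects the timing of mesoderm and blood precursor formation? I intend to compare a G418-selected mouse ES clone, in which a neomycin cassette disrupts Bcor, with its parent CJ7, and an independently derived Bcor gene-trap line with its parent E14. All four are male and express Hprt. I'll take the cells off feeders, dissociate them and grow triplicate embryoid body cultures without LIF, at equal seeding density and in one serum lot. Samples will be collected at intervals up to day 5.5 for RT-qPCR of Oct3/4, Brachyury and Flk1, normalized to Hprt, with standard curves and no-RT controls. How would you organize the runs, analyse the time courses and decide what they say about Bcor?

Run each mutant alongside its own parent in at least three independent differentiations, and attribute a timing change to Bcor if both pairs show it. A selected clone can carry unrelated changes that alter differentiation, but these lines have separate origins, insertions and parents, so the same shift arising accidentally in both is unlikely.

Match passage history and feeder removal, and sample at day 0, then daily, adding half-days from 2.5 to 4.5. Keep each pair on the same qPCR plate, correct for efficiency and confirm that Hprt is steady. Average the triplicate cultures, treating the differentiation run as your replicate. For each pair, fit log expression against genotype, time and their interaction, with run as a block. Also estimate when Oct3/4 halves, Brachyury peaks and Flk1 rises.

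Later Brachyury and Flk1 in both mutants would mean that Bcor supports timely formation of mesoderm, including the Flk1-positive population that yields blood. If Oct3/4 also lingers, the delay may begin at exit from pluripotency. Lower peaks at unchanged times would indicate reduced expression or fewer expressing cells.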